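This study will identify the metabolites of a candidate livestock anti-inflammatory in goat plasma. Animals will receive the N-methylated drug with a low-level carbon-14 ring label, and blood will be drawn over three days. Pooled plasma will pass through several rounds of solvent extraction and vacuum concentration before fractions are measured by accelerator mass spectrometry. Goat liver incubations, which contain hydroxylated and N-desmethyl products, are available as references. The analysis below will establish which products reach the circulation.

No metabolite will be declared absent on the radioprofile alone. During prolonged preparation, an N-hydroxymethyl metabolite may decompose to the expected N-desmethyl product, leaving a plausible profile and undiminished label recovery. Because the precedent is limited to one drug, this possibility will be tested directly.

Staff will freeze a separate portion of each sample before making pools. Portions covering all three days will be thawed, deproteinized once in cold acetonitrile and injected without drying or delay. High-resolution LC-MS of these portions will be the primary check, with the concentrated extract run for comparison. The search will cover all known metabolites and plausible breakdown products, including shifts from parent of +15.995 and −14.016 Da. Assignments will require matching retention and fragment spectra.

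If a metabolite-to-parent ratio collapses after full preparation, liver incubate will be added to blank goat plasma and processed by each route to test conversion. A metabolite seen only after brief preparation will be listed as circulating, with no concentration until a calibrated, stability-controlled assay exists. Its product will be reported as a possible combined total.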